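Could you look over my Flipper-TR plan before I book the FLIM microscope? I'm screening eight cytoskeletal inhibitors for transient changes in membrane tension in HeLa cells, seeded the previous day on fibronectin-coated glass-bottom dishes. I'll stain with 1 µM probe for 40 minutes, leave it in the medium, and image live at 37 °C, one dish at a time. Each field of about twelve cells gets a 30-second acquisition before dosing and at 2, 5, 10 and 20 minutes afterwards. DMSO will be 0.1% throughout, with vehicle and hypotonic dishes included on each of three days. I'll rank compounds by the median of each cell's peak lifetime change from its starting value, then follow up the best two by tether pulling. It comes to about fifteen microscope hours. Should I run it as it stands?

Leaving 1 µM probe in the medium is normal practice and helps maintain labelling. Some internalization is possible, but over this period it should be manageable with ordinary plasma membrane segmentation. DMSO is matched, and each cell's own baseline removes much of the variation in starting lipid composition. Choosing a peak inflates noise, but the vehicle dishes show how large that effect is.

The light exposure is less easily settled. Too few photons give noisy lifetimes and false peaks, whereas more illumination improves precision until it begins to alter the membrane. Excited Flipper-TR can sensitize oxidation of nearby unsaturated lipids, and its lifetime reports lipid packing, so photochemistry could resemble a tension change without obvious bleaching. Exchange with probe in the medium could further conceal bleaching. Each field receives 150 seconds of scanning, and without a stated power there is no telling whether that is harmless. Any cumulative shift would feed directly into the peak change from the first image.

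Vehicle dishes would reveal a common drift, but only while the booked hours are being spent, and drift could swamp small transients or favor compounds acting in the same direction. The hypotonic control shows that the probe responds, without showing that imaging is harmless. Tether pulling would reject a false winner but could not recover a missed compound. Vehicle also cannot control for a light-sensitive inhibitor, notably blebbistatin, which is fluorescent and phototoxic under blue excitation.

The plan is probably sound, but the unmeasured light effect justifies a short test before the full booking. Run the exact five-acquisition sequence on a vehicle dish, comparing the final lifetime with its baseline and with previously unilluminated fields. If there is no exposure-dependent shift, proceed as written; otherwise, reduce the exposure until it disappears while photon counts remain adequate. If blebbistatin is among the eight, substitute para-aminoblebbistatin. Confidence is fairly high that the screen will then give a useful shortlist.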